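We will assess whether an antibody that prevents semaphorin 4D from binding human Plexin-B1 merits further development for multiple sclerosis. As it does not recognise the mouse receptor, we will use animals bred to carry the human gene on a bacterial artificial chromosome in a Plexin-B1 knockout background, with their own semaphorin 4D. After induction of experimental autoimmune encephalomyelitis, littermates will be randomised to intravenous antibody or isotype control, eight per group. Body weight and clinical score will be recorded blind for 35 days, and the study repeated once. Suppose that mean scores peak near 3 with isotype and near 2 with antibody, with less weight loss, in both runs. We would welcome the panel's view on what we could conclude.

I find it easiest to follow the antibody from the vein to the clinical score. It first circulates, where some is cleared and some binds peripheral Plexin-B1. Only a small fraction normally enters the nervous system, so I wonder whether enough reaches the relevant glia. However, the barrier becomes leaky at inflammatory lesions, and poor delivery would tend to hide a benefit. It could not readily create the one supposed here, although the site of action remains open.

Next the antibody meets human receptor whose ligand is mouse semaphorin 4D. If that pairing failed, there would be no signal to block. But the interaction is well conserved, and a repeatable benefit from a blocking antibody is what I would expect from a functioning pair. The knockout background leaves no mouse receptor to bypass the blockade, and both arms share the same transgene, so unusual expression cannot by itself explain their difference.

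Once bound, could the antibody act through its Fc region instead? The isotype covers general immunoglobulin effects, though not killing of receptor-bearing cells. That would have to be substantial and protective to explain the result, and nothing given suggests it. It is a question for later work on mechanism. Finally, the effect becomes a blinded score, with weight providing a more objective measure that agrees in both runs.

I would conclude that the antibody reduces disease severity in mice expressing human Plexin-B1, most probably by blocking semaphorin 4D binding, and that it merits further development. On the usual scale, a peak of 2 instead of 3 is roughly hindlimb weakness instead of paralysis, which is a meaningful partial benefit. It does not yet establish efficacy in multiple sclerosis or repair of existing damage. I would next test dosing begun after signs appear, with dose response, receptor occupancy and spinal cord histology.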